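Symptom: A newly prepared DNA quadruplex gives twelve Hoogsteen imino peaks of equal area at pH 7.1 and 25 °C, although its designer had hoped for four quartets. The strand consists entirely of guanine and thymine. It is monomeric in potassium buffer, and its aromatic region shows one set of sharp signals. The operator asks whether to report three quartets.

Hoogsteen imino signals come from hydrogen-bonded guanines, four per quartet. The tally can fall short near neutral pH when a loop C•C pair stacks on a quartet and its protonation exchange broadens those four signals away. That possibility calls for titrating the folded sample to below pH 6. This strand has no cytosine, however, and thymine does not protonate in this range, so no titration is needed. Divide twelve by four, confirm the layers with the usual cyclic H1–H8 NOEs, and report three quartets.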